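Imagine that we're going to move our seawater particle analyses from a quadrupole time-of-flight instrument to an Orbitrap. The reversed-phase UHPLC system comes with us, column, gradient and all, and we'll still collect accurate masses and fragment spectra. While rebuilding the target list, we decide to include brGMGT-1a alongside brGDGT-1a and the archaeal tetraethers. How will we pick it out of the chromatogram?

You might reason that bridged archaeal lipids come off a few minutes before their unbridged versions, so this one should too. Yet on one reversed-phase method it comes off afterwards, in two humps roughly 0.4 and 0.7 minutes past brGDGT-1a. Swapping detectors doesn't alter elution order.

So plot m/z 1019.994 at about 3 ppm, start with the minute after brGDGT-1a, and then scan the rest. Even an Orbitrap can't distinguish brGDGT-1b by mass, because the formulas are identical. Check each hump against published fragment spectra, and keep those that match brGMGT-1a.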